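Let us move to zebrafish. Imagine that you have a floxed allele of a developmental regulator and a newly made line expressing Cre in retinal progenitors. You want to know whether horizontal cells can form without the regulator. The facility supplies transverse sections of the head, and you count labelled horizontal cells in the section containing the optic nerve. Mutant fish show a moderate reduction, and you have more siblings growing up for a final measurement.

What would a moderate reduction mean? Perhaps the gene matters moderately. Perhaps it is essential, and you counted tissue where many cells kept it. When a gene acts cell-autonomously, the fractional loss you measure is about the true loss multiplied by the proportion recombined, so counts alone cannot separate those explanations.

Mouse Rx-cre illustrates the danger. It can delete throughout nasal retina but patchily elsewhere, so that a dorsoventral cut through the nerve head bypasses the most informative tissue. That pattern has only qualitative support, and you must not transfer it to your fish driver. You have to make your own map.

First, preserve orientation. Mark each eye before removal and record whether it is left or right.

Second, stain oriented wholemounts for the regulator, adding a Cre reporter if possible. Outline the region of complete deletion without looking at horizontal cell density.

Third, and this matters most, choose a plane that crosses that region. If it is nasal, cut nasotemporally through or near the optic nerve head. Base your main comparison there, using control fields at the same position and eccentricity, and present the mosaic side separately. If deletion proves uniform, consistently matched transverse sections will do.

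Fourth, flatten the other retina for a total. Count a central and a peripheral field in every quadrant, then multiply mean density by retinal area. Keep the quadrant figures, because the total blends all levels of deletion.

Fifth, distinguish horizontal cell subtypes where you can, since a broad label may hide a selective loss, and verify any deficit with a second marker.

Last, stain the remaining cells for the regulator, assuming they normally express it at that age. If they all have it, you are looking at escapers. If some lack it, the type can exist without the protein.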